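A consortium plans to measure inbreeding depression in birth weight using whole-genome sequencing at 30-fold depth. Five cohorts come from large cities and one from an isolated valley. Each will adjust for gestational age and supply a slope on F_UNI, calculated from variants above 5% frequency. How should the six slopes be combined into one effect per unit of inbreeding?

Model answer: Pooling assumes that all the slopes estimate the same quantity, yet each rests on a surrogate whose quality may vary. A surrogate retains only as much of a slope as the share of its variance that reflects the cause. Averaging several diminished slopes cannot restore what each has lost.

Although the genomes are sequenced, this F_UNI uses only common variants. With array data, their chance homozygosity can obscure the relevant signal, probably because the harmful recessives are mostly rare. The five city slopes would be reduced most. The pooled effect would then be too weak, and the valley might be dismissed as an outlier. For sequencing this remains a suspicion, and even the array evidence is mixed.

Before pooling, each cohort should calculate F_ROH, the proportion of the genome in homozygous runs exceeding 1.5 Mb. Array settings cannot simply be copied, since marker density and genotype errors differ, so the calling should be validated, for example against array calls in a subset. Each cohort should then supply both variances, both slopes and a joint fit. Attenuation should appear as an F_UNI slope near var(F_ROH)/var(F_UNI) of the F_ROH slope, with F_ROH prevailing in the joint model. If it does, the consortium should combine the F_ROH slopes by inverse-variance weighting.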